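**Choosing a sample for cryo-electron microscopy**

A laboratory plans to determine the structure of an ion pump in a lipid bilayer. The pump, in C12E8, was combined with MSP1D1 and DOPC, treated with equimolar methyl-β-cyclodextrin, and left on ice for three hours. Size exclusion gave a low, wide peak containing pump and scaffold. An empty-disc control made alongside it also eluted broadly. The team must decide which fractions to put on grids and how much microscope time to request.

The cyclodextrin was added to an ice-cold mixture, and even the control without pump came out broad. Together these facts point to poor assembly. DOPC is well above its phase transition on ice, but rapid detergent capture probably outpaces lipid exchange there, leaving fewer and more varied discs. Taking a narrow fraction would sacrifice material, while collecting more images would spend microscope time on an avoidable defect.

Remake the sample before booking. Prewarm fresh mixture for 5 minutes at 30 °C, add one mole of cyclodextrin per mole of detergent in a single portion, and mix at once. Incubate a millilitre reaction for 15 minutes. Then spin at 100,000 × g for 20 minutes at 4 °C and run a cold, detergent-free column.

Choose grid fractions from a sharp 280 nm peak in which pump and scaffold coelute ahead of empty discs. The temperature effect is established only for empty discs, so compare the old and new pump traces directly. To exclude heat damage, resolubilise an aliquot with detergent and substrate and compare turnover per pump with the starting stock.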